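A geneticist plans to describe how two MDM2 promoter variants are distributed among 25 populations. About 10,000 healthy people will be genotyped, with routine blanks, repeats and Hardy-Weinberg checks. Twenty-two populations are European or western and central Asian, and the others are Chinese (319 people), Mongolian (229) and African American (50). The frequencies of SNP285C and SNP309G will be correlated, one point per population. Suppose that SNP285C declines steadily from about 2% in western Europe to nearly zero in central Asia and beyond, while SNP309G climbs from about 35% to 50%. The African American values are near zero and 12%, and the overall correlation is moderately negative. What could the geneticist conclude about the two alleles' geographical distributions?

If your conclusion proved wrong despite clean blanks, repeats and Hardy-Weinberg checks, the place to look would be the step where 25 sets of correct genotypes become one correlation. A few distant populations can create a slope, and no laboratory control would reveal that.

For that to happen here, the 22 European and western and central Asian populations would have to show little trend, with the other three supplying it. But the decline in SNP285C is steady and is essentially complete by central Asia, while SNP309G rises along the same route. The Chinese and Mongolian samples extend an existing pattern. The real outlier is the African American sample, which is low for both alleles and therefore pulls against a negative correlation. Removing it should strengthen the relationship. Its small size also cannot explain its position, since 12% from 100 chromosomes has a margin of roughly six or seven points, although a zero count would not prove SNP285C absent.

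The other possible misstep is reading too much into the coefficient. Neighbouring populations share ancestry, so they are not 25 independent observations, and any two alleles with east-west gradients will correlate. That makes the nominal P value optimistic but leaves the geographical description intact. Nor does the negative sign mean that the alleles avoid each other in individuals. SNP285C actually sits on the SNP309G haplotype, accounting for roughly 6% of those chromosomes in western Europe.

You can conclude that the alleles follow opposing gradients across Eurasia. SNP285C is an uncommon, mainly western Eurasian allele that fades eastwards, whereas SNP309G is widespread and becomes commoner towards the east. African Americans fall outside that trend, so report the correlation with and without them. The pattern fits a younger SNP285C arising on a SNP309G chromosome in western Eurasia, but does not by itself demonstrate selection.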